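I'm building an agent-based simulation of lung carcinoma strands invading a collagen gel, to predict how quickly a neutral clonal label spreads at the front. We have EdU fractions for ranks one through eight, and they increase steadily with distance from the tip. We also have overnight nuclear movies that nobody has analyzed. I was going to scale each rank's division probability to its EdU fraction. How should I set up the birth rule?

Let each agent carry its own cell-cycle phase, and fit only cycle entry to your EdU profile. Cells may finish S behind the front and advance during G2, so your proposed rule could put the fewest births where most occur.

Evidence for this varies among labs, so test it in your movies. Align roughly a hundred tracks backward from mitosis and average signed velocity relative to the moving tip. Give G2 agents any forward bias you measure, let them divide wherever they arrive, and validate against observed divisions per cell-hour by rank.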